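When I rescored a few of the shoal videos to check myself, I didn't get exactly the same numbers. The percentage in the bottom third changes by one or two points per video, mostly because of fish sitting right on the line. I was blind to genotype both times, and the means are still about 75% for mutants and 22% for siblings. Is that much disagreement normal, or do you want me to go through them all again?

That much disagreement is normal, and there's no need to go through them all again. One or two points is tiny beside a 53 point difference between genotypes, and because you were blind both times, the borderline calls shouldn't favour either group.

Keep your original scores for the analysis, so that every video has been treated the same way, and save the repeats as your reliability check. Work out the mean absolute difference between the two passes and put it in the methods, along with how many videos you rescored and the fact that you were blind to genotype.

For future batches, write down a rule for fish on the line. For example, go by the position of the eye, and count an eye exactly on the line as above it. That will also help if someone else takes over the scoring. For this batch, go ahead with the analysis, using one value per shoal.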